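Check the vesicles before crediting VLPs with a label

Gag virus-like particles (VLPs) co-purify with extracellular vesicles (EVs) of similar size and density. Both have cell-derived membranes, so it is tempting to divide bulk dye signal by total particle count and credit that average to the VLP majority. That inference is unsafe. In preparations from cultured human cells, amine-directed click labelling puts most of the dye on the EV minority. Only about one VLP in twenty is detectably labelled, even with an average of hundreds of dyes per particle.

To locate the signal, use GFP-tagged Gag and prepare EVs in parallel from cells mock-transfected with a noncoding plasmid. Count fluorescent and total particles by nanoparticle tracking analysis, taking the difference as the mixture's EV count. Use the mixture at 1.22 × 10^12 total particles/mL and match the mock stock to its EV concentration.

Label both stocks in triplicate, including controls without DBCO. Workable conditions are 82.6 μM DBCO-sulfo-NHS for 24 hours, then 35 μM Cy5-azide for 12 hours, in PBS at pH 7.4 and 37 °C with agitation. Remove free dye by pelleting through 30% sucrose, recount the particles, and quantify Cy5 against standards, subtracting the controls. Image GFP and Cy5 at super-resolution and score the fraction of VLPs carrying dye, counting peaks over 200 nm apart as separate particles.

Divide the mixture's total dye by its EV count: a value close to the dye per mock EV means vesicles alone can explain the signal. Credit VLPs only with labelling that the images show.

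NHS esters react with primary amines, and one possible explanation for the imbalance is that EVs carry more or different membrane proteins. The check guards against wrongly crediting VLPs whatever the cause.

If either particle will serve, use EVs as the carrier: expect roughly four times the mixture's dye per particle from mock EVs, with some aggregation. When VLPs are essential and few are labelled, try genetic display first, bearing in mind that expressed proteins also enter EVs.

The imbalance is established for HIV-1 Gag::eGFP VLPs from HEK293 cells, purified by sucrose cushion and labelled as above. For peptide cargo, untagged Gag, or other cells, conditions and chemistries, treat the distribution as unknown until measured.

By default, report bulk signal as an average over all particles, and run the matched mock-EV reaction and two-colour imaging before calling the VLPs labelled.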